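At 50 nm resolution, a protein on the rim of a clathrin-coated pit can blur into the caveola, another kind of membrane pit, beside it. The protein acquires a false address, which microscopists can challenge by labelling clathrin too and examining isolated caveolae.

Those who deliver reporters to epithelial sheets can be fooled by glowing cells perched on top, which cell counts treat as successes within the sheet. Confocal side views give them away. Each method mistakes a neighbour for a resident.

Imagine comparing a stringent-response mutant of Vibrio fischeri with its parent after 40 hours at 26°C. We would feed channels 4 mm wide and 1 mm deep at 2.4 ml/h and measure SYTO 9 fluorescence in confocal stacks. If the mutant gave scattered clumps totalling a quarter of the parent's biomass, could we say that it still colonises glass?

Again, proximity is the only evidence of belonging, so belonging will tend to be overcounted. About 1 mPa of shear lets bacteria lie on glass like strays on an epithelium. That quarter could conceal a nearly complete defect, and would not establish colonisation.

Better views cannot prove that a clump is anchored, so the remedy here is mechanical. Flush all channels identically before imaging, at a higher flow that clears drifting cells from spare parent channels without damaging their biofilm. Then stain at growth flow with SYTO 9 and propidium iodide, looking for damaged membranes and filaments. Claim reduced colonisation only if viable clumps remain attached.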